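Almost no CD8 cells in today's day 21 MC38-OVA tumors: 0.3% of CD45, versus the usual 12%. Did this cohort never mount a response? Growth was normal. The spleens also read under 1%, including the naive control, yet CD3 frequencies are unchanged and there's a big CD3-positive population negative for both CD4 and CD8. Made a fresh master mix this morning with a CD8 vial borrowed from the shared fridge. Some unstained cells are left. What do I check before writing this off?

This is almost certainly a failed CD8 stain. A naive spleen should have roughly 10% CD8 T cells among its leukocytes, and your large CD3-positive, double-negative population is very likely those missing cells. The borrowed vial is the prime suspect.

Keep the leftover cells cold, and work through these today:

1. Read the vial's label for species, clone, fluorochrome and concentration. An anti-human antibody or a different conjugate would explain everything. Confirm that it actually went into the mix at the right dilution.

2. Look at the double-negative cells in every recorded channel, ideally uncompensated. A different fluorochrome or degraded tandem dye may show up elsewhere, in which case that channel's data are suspect too. If today's CD8 compensation control used your old vial, it says nothing about the borrowed one.

3. Stain spare naive splenocytes for CD3 and CD4 plus either the borrowed CD8 or a trusted vial, such as clone 53-6.7 at its titrated dilution. Add a third tube with today's master mix if any remains. If only the trusted vial works, the borrowed one is wrong or degraded. If both work, the mix was at fault. If neither works, check the laser, detector and compensation. Antibody capture beads can confirm fluorescence, but not specificity for mouse CD8.

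4. Once the spleen looks right, restain the tumor cells with a fresh mix, Fc block and a viability dye. Do this before considering overnight storage, since tumor digests deteriorate quickly. If you can't acquire today, stain with a fixable viability dye and the panel, fix, and run tomorrow. If you include a SIINFEKL tetramer, add it first and use CD8 clone KT15, which interferes less.

Should too few cells survive, report CD3-positive, CD4-negative cells as a labeled approximation, since that gate also includes gamma delta and some NKT cells. Apply the same gate to an earlier cohort for comparison. CD8 immunohistochemistry on any saved tumor would provide independent confirmation.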